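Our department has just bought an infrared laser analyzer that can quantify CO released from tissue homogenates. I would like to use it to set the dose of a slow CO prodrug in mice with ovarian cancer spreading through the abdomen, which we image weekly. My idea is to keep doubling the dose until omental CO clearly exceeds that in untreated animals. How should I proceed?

That escalation could overshoot. However precise the laser, it also counts the tissue's own abundant CO, whose variation between mice can swamp an effective dose. Instead, pilot each dose against its CO-depleted product for two to four weeks, starting with about six mice per group. Compare slopes of log imaging signal, accounting for repeated measurements. Commit beforehand to the lowest tolerated dose giving worthwhile slowing, with the slope difference's 95% interval below zero. Omental CO is unproven as a guide, so simply report it unless you find that it predicts response.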